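Why do we ask what happened before your experiment began? Consider mice that watch others receive a tone and a shock, and then learn that fear more readily themselves. Housing these observers alone from the day before weakens their later learning, although the training is unchanged. The reason is unknown.

Or consider yeast, whose ADH2 promoter drives strong gene expression in cultures raised on ethanol. It performs poorly when minimal-medium cultures reach ethanol by using up glucose, possibly because they can then make little protein. Both responses depend on the preceding living conditions.

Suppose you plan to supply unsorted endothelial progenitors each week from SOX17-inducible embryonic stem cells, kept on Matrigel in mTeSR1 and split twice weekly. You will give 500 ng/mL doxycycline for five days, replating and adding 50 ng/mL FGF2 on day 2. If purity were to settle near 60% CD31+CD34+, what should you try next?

This plan treats upkeep as neutral, though its effects can outlast it. Maintenance is your equivalent of the cage or the glucose phase, and induction is the test. Adjusting only induction could waste weeks and condemn a usable line.

We recommend moving the stock into albumin-free E8. For unknown reasons, this can raise purity to about 90%, whereas extra FGF2 does not close the gap. A day is enough to affect the mice, but here allow several passages, starting with three. Because the evidence covers one line, convert adapted and original cultures together, with identical doses and harvest days, before replacing your bank.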